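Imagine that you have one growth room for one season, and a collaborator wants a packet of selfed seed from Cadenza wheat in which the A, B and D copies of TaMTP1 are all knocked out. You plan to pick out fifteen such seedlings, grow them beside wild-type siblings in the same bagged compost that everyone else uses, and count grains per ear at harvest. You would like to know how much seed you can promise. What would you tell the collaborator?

On that plan, you should promise nothing. You have added no zinc, but the bag already contains about 40 milligrams per kilogram, and these plants cannot cope with it. Their anthers and carpels take on about three times the normal amount. The pollen has no starch and won't germinate. You might reach for wild-type pollen, but the female side is damaged too, and you still get nothing.

What about a poorer soil? In sandy soil with half the zinc, the plants reach full height, which looks encouraging, and then they set no selfed seed.

Why does zinc pile up in the flowers? Perhaps the stem nodes stop holding it back, or perhaps storage fails in the flowers themselves. That is unsettled, but we do have a remedy, so please write it down.

Genotype your seedlings early. Take them out of the compost and wash the roots. Replant them, along with the wild-type siblings, in one volume of sand to one volume of perlite. Then mix a feed in which zinc sulfate is only 0.005 micromolar. Notice that I said micromolar, which makes it five nanomolar.

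The millimolar ingredients are potassium nitrate at 5, sodium nitrate at 2, calcium nitrate at 1.5, magnesium sulfate at 1, potassium dihydrogen phosphate at 0.5, and MES at 2.5. The other micromolar ingredients are iron EDTA at 25, potassium chloride at 5, boric acid at 1, manganese chloride at 0.6, copper chloride at 0.2, and sodium molybdate at 0.1. Set the pH to 5.8, and feed three times every week until the plants are mature.

Grown this way, the knockouts set as much selfed seed as their wild-type siblings. Keep a few plants with a working allele in compost as a fallback, since those stay fertile. Then put your fifteen knockouts into sand and perlite, and base your promise on what wild type yields under that regime.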